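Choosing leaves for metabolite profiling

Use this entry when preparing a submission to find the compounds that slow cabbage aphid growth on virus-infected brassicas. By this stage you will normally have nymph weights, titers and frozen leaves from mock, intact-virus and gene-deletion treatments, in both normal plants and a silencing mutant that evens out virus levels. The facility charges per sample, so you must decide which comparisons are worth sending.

1. Do not pool or select groups by aphid weight. The silencing mutation can change the cause of stunting, so equally small aphids may reflect different chemistry and conceal the deleted gene's effect.
2. Run 12-hour electrical penetration graphs on about 15 adults in each of the six groups. Compare phloem ingestion with matching mocks overall and by six-hour halves, because differences can appear late.
3. After five days of feeding, shift at least 24 nymphs per group to healthy normal plants. Compare (ln final weight − ln initial weight)/days with shifted mocks from the same genotype. Use rates because recovered aphids may still be small.
4. Label low ingestion with recovery as deterrence, and maintained ingestion without recovery as probable toxicity. Mark the rest uncertain, since neither assay suffices alone.
5. Submit normal plants with intact virus, the groups sharing their mechanism, and matching mocks. This choice matters most, because it ties the search to ordinary infection. The right mutant sample may be the one carrying the deletion virus.
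6. Analyze separately any mechanism seen only in the mutant, since it cannot explain normal plants.
7. Test candidate compounds in plants unable to make them. Evidence for such switches is limited, and effects vary with virus strain.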